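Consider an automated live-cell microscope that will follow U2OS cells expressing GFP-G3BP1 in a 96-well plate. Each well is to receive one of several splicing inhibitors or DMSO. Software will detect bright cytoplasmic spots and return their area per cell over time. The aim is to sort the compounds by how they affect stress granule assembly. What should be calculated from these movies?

Start with what the software measures. Spot area is S = G + P, where G comes from canonical granules and P from other G3BP1 puncta.

Without stress, G is near zero in vehicle wells. A compound that blocks assembly leaves it near zero, so subtracting vehicle from drug reveals nothing. Isoginkgetin and prolonged pladienolide B are such blockers. Madrasin raises P, which the software would misread as induction.

To expose a block, make G large. Give half the wells of each treatment 0.25 mM arsenite for the final 30 minutes, and calculate:

R = [S(drug + arsenite) − S(drug)] / [S(vehicle + arsenite) − S(vehicle)].

For a drug that makes no puncta alone, R consistently below one shows suppression, though not its mechanism.

For a drug that does make puncta, P may change under stress, so subtraction cannot settle the matter. Fix parallel wells and stain for eIF3b, eIF4B and RPS6. Separately test cycloheximide and ISRIB against canonical granules. Madrasin puncta lack those markers and resist both drugs. Sort the compounds using the challenge and these identity tests together.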